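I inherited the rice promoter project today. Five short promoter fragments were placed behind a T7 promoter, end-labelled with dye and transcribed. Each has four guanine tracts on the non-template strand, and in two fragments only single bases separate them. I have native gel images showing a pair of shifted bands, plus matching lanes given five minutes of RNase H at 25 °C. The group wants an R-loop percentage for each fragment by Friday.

Those single-base spacers catch my eye. They favour stable quadruplexes, which can help R-loops outlast such gentle digestion, so subtraction could undercount those two fragments. I'll use the untreated lanes instead, taking both shifted bands as a percentage of total DNA.

To trust that, I need both bands absent when ITP/GMP replaces GTP, only the upper absent with 7-deaza-GTP/GMP, and both running above a quadruplex-only marker. Other groups don't always find protection, and our fragments may behave differently, so I'll also time the digestion at 25 and 37 °C.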